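Raman spectroscopy is used to decide whether a precipitating drug is crystalline or amorphous. A band matching the melt seems decisive, yet a second crystal form can share that position. Crystals then pass as amorphous unless their order is tested separately.

Density banding and electron microscopy are used to judge bacteriophage purity. Two phages with similar particles can look like one until their DNA is assembled. In each case, a shared property conceals a different identity.

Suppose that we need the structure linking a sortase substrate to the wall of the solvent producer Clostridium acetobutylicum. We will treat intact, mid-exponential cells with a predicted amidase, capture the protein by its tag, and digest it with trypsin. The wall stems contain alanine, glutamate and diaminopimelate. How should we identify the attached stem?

Matching masses to predictions is tempting, but mass too is shared, and the predicted candidate would win unopposed. Corresponding to the hidden crystal or phage is a tetrapeptide lacking its initial L-Ala. It adds 372.164 Da, exactly as the ordinary tripeptide does, so trimming would go unreported.

Such stems, beginning at D-Glu and ending in alanine, arise when the presumed amidase CD27L digests intact C. difficile. Their origin is unresolved, and here they are a possibility to test.

No second instrument is needed if the spectrometer can fragment peptides. Search for stems with and without L-Ala. Assign the trimmed form when several ions show Glu leaving (129.043 Da) with alanine retained, and alanine leaving a C terminus (89.048 Da). Assign the ordinary tripeptide when they instead show losses of 71.037 and 200.080 Da.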